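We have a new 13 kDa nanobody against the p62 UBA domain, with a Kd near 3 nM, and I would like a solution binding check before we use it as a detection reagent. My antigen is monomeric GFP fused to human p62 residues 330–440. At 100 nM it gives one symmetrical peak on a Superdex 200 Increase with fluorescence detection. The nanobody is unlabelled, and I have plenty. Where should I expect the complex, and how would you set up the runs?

Expect the complex slightly earlier than the antigen alone, and run an ordinary peak-shift experiment.

The case that needs more care is full-length p62, which polymerizes through its N-terminal PB1 domain. There, a UBA nanobody can disrupt the oligomers and move the protein later, near a PB1 mutant, and a degrader made from it may handle only densely clustered cargo. Your construct starts at residue 330, so it has no PB1 domain and no polymer to lose. The UBA domain's own weak dimerization should be negligible at 100 nM. Binding will simply add 13 kDa to a protein of about 40 kDa.

1. Equilibrate the column and inject the antigen alone twice. This fixes its position and shows how reproducible the elution volume is, which matters for a modest shift.
2. Mix 100 nM antigen with 25, 50, 100, 200 and 500 nM nanobody. Incubate for about 30 minutes and spin briefly. The highest points leave free nanobody well above the Kd.
3. Inject the same small volume each time at the same flow rate, and follow GFP fluorescence. Inject nanobody alone to confirm that it gives no signal in that channel.
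4. Overlay the traces. The peak should move earlier and then stop moving as the antigen saturates. Free and bound forms may overlap, so intermediate mixtures can give one broadened peak. Check that the total area stays roughly constant.
5. Test specificity by mixing the nanobody with GFP alone, and the antigen with an unrelated nanobody. Neither should shift.

If the complex trails back toward the free position, it may be dissociating during the run, and adding nanobody to the running buffer will help. A saturable, specific shift to earlier elution is the binding evidence you need. You do not need a PB1 mutant or electron microscopy for this question.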